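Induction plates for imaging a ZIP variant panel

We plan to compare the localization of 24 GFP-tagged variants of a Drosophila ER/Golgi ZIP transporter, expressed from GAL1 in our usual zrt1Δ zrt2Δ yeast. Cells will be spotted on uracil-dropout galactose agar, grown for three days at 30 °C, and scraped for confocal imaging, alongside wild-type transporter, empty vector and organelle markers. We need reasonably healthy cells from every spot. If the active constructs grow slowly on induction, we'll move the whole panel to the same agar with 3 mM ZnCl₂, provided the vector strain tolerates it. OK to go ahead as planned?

Your host lacks both main zinc uptake systems, so starvation is the first thing to consider. Ordinary dropout agar contains zinc and no strong chelator, though, and the double mutant generally manages through other uptake routes. Galactose will slow it further, but the vector spot will show that baseline. Three-day spots also contain some starved, autofluorescent cells, which is manageable for a localization screen with your vector and organelle controls.

The fallback is less convincing. If active constructs grow slowly while the vector strain grows well, the cause is something the transporter does, and the host's uptake defect may be irrelevant. A typical ZIP moves metal into the cytosol, from either an organelle lumen or the outside. Under GAL1, an ER/Golgi protein can drain the secretory pathway, overload membrane protein folding or spill onto the cell surface. Extra zinc might relieve the first, would do little for the second, and could make the third toxic. If yours is ZIP13, the fly protein is also associated with iron delivery into the secretory pathway, making zinc rescue less predictable still.

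At 3 mM, you would be supplying roughly a thousand times the usual zinc. The vector strain may tolerate that partly because it imports zinc so poorly, so its survival cannot vouch for cells carrying a working transporter. Active variants that escape to the plasma membrane could suffer most, and those are among the ones you most want to see. Zinc can also alter ZIP trafficking, so even healthy survivors might show a different distribution.

Go ahead with the standard plates, but change the contingency. If active constructs struggle, grow the whole panel on uracil-dropout raffinose and induce with galactose for about four to six hours before imaging. Zinc toxicity is a risk rather than a certainty, but I am quite sure shorter induction is the safer rescue, since it limits exposure whichever mechanism is responsible.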